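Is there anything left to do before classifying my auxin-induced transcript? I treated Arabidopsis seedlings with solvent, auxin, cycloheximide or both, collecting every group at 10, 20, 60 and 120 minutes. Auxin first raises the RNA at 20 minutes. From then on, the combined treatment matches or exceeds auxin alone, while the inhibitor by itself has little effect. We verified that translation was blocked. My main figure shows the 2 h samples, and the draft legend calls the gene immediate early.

The legend is justified, and you only need to put numbers behind it.

If those 2 h samples were your only evidence, I would hesitate. A transcript that partly depends on new protein can be held back at first and then accumulate under cycloheximide until it looks unaffected. However, you collected all four groups from before the rise onward, and the combination never fell behind. You have observed the period in which suppression could have been hidden.

At 20, 60 and 120 minutes, confirm significant induction and take linear expression values. Calculate inhibition as 1 − (both − solvent)/(auxin − solvent). Then replace the numerator with (both − inhibitor alone) to check that an additive drug effect does not alter the call. By convention, values that remain under 20% from the first rise indicate an immediate early transcript. Negative values are superinduction, which is common in this class.

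Keep the label, and include the full curves in the paper, because the 20-minute comparison is your strongest support.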